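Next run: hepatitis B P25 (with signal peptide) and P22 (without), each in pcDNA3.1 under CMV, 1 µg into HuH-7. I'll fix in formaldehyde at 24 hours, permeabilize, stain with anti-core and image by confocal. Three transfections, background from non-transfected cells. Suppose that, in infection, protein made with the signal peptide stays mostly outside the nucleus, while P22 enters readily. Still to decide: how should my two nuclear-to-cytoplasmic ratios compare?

Consider what each new chain encounters. The P25 signal peptide emerges from the ribosome first and directs it to the endoplasmic reticulum, where the signal is cleaved. Much of the protein then moves through the Golgi, loses its arginine-rich tail and is secreted, although some returns to the cytosol. P22 made without the signal starts in the cytosol, with the nuclear localisation signals in that tail available to importins. At 24 hours both are still being made and sorted, and formaldehyde should preserve their distribution.

CMV expression could overload this sorting and leave extra P25 free to enter the nucleus. To erase the difference, though, most of the retained protein would have to escape the secretory route. HuH-7 cells are capable secretors, and 24 hours is early, so I would expect at most a narrower gap, mainly in the brightest cells. Plotting each cell's ratio against its total intensity would reveal that.

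Anti-core would also detect any ordinary core protein initiated at the internal start codon. Ribosomes meet the upstream start first, however, so this should be a minor contribution. Secretion may make P25 cells dimmer, so keep your background subtraction careful and the perinuclear rim outside the nuclear mask.

You should see a clearly lower nuclear-to-cytoplasmic ratio for P25 than for P22. Expect mainly reticular and perinuclear P25 staining, probably with a ratio below one, and substantial nuclear P22, probably near or above one. The exact values may differ from infection, but the order should hold.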